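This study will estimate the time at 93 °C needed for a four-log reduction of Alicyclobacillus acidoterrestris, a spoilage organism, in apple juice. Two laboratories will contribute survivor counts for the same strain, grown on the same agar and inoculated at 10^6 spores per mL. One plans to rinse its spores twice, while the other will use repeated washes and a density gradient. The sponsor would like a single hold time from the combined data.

We will compare the two preparations side by side before pooling any counts. In dense aqueous suspensions at 90–93 °C, crude Bacillus subtilis and B. cereus spores die more slowly than purified ones. Whether Alicyclobacillus in juice differs, and in which direction, has to be measured. If it does, a pooled time could undertreat the more resistant preparation.

One laboratory will divide each of two independent harvests between the two cleanup procedures, matching preheating, storage time and viable counts. Paired survival curves will be run in the study juice at 93 °C through four logs. Times will be read directly, since curvature can make four times the tenfold-kill time misleading.

Data will be pooled if the times agree well within the process safety margin. If the harvests conflict, the slower curve will govern while more are tested. If the preparations differ beyond replicate variation, our first attempt at a remedy will be one written cleanup for both sites and a hold based on the slowest-dying relevant preparation. We will recommend that hold only after verifying it in the actual pasteurizer.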